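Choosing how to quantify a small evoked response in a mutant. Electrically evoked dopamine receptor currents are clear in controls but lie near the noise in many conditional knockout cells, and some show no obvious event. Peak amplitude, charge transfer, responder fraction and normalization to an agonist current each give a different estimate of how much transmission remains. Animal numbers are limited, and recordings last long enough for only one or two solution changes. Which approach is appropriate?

Use charge transfer in a fixed window, measured in every cell, including apparent failures. Noise averages toward zero in an integral, whereas peak picking inflates small responses.

1. Set the window from control kinetics, standardize stimulation, and average equal numbers of sweeps, perhaps ten. Keep negative values.
2. For midbrain D2 currents after a dopamine neuron-specific deletion, spared norepinephrine axons may supply much of the residual. Suppress them in both genotypes with the α2 agonist UK14,304 (1 µM, eight minutes) and measure what remains.
3. Spend one solution change on antagonist (1 µM sulpiride for D2) and subtract that trace to isolate the receptor current. In a few cells, instead reverse UK14,304 with 1 µM idazoxan to exclude rundown.
4. Report the knockout to control ratio, before and during UK14,304 if used, with a confidence interval, accounting for cells nested within animals.

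Keep responder fraction secondary because it depends on noise and threshold. Test postsynaptic responsiveness with dopamine in other cells, but report it separately, since normalizing adds variance.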